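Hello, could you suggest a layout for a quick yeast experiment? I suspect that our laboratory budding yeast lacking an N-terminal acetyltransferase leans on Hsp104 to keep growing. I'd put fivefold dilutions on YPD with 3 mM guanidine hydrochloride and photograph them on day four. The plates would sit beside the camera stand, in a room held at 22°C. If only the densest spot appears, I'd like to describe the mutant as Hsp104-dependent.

That photograph could blame your mutation for something the drug does to normal cells. At around 22°C, 3 mM guanidine holds back wild-type laboratory yeast on rich agar and can leave no colonies at all. Seeing only the densest spot would therefore establish neither a mutant defect nor a need for Hsp104.

Grow the plates at 30°C, where wild type is barely affected, and bring them to the camera only for pictures. Split a batch of YPD agar, supplement one half to 3 mM from a stock made in water, and leave the other half drug-free. Adjust mutant and parent cultures to equal density, spot your fivefold series of both on each medium, and incubate the plates side by side for two to three days.

Judge the mutant against its own untreated row, since the deletion may slow growth by itself. Expect the parent's two rows to look much alike. Describe a clearly larger loss in the mutant at 30°C as guanidine sensitivity, and follow it by making the double mutant with an HSP104 deletion to test dependence.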